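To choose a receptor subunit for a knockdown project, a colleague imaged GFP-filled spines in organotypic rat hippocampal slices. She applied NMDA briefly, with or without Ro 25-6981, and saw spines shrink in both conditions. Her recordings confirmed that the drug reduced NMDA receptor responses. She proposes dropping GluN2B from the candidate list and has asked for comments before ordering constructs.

Keep GluN2B on the list. The recordings establish that the drug reduced current, which may be irrelevant to the structural change. In acute mouse slices, shrinkage relies on agonist occupying GluN2B and on that subunit's tail, without needing ion flow. Ro 25-6981 binds an allosteric site and leaves this signal working even when responses fall by half.

She should repeat the imaging with conantokin-G, which competes for the GluN2B glutamate site. Start 2 µM peptide or vehicle 40 minutes before recording and never withdraw it. Collect a 30-minute baseline, give her established NMDA pulse, and compare baseline-normalized spine fluorescence at 50–60 minutes, with each donor rat as one replicate. Markedly reduced shrinkage would favor GluN2B, and knockdown could then address the peptide's uncertain selectivity.

These conditions need verifying in rat cultures. She can check the mechanism by asking whether D-APV stops shrinkage while MK-801 leaves it intact. If MK-801 also stops it, ion flow probably matters here, and her original result deserves more weight.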